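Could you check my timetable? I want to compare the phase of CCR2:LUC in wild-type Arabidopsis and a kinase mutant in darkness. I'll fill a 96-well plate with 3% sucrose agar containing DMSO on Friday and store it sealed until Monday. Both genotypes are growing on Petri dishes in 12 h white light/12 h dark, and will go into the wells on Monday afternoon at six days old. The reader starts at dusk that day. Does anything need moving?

Your timetable is fine. Rhythms in darkness become weaker and later when seedlings spend one to three extra light/dark cycles in the wells before recording. Over your weekend, however, the wells hold only agar. Both genotypes enter them at six days old and are recorded that evening, so neither gains extra age or extra cycles there.

Pour on Friday, transfer on Monday afternoon and start the reader at dusk. Then fit the traces as usual and compare the mutant's phase directly with the wild type's.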